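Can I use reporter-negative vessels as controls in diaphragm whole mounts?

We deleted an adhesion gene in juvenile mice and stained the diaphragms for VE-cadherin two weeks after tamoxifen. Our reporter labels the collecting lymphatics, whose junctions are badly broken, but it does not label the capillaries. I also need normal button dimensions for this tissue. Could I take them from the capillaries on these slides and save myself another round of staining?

The usual approach treats everything outside the Cre domain as normal, but it overlooks where those vessels drain. Severe collector damage can disorganize buttons in genetically intact capillaries within two weeks, without any added challenge. Your reference values could end up describing damaged junctions.

Take your normal ranges from diaphragm capillaries of tamoxifen-treated, Cre-negative littermates. This matters more than anything else. Find the capillaries by their blind ends and network position, since mutant collectors can acquire LYVE1. Measure button length, spacing and orientation, and summarize each per mouse. Then treat the capillaries on your existing slides as an experimental group. Look for irregular, disrupted VE-cadherin, and remember that gaps between buttons are normal.

If the groups differ, confirm that the abnormal cells are unrecombined, use an earlier harvest to see whether collector damage comes first, and test tracer drainage.

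The evidence for this effect consists of images of juvenile ear skin, and impaired flow is an unmeasured explanation. Your littermate comparison will show whether the diaphragm behaves similarly.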